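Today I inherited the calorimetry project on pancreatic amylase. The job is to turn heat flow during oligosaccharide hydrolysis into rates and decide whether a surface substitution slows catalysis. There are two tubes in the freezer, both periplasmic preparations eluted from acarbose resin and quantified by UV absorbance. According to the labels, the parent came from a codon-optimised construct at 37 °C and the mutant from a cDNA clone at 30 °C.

These tubes cannot settle it. Codons and culture temperature might by themselves shift apparent kcat severalfold, and acarbose binding does not guarantee full activity. The calorimeter would faithfully record that difference too. I need to mutate the parent's exact gene, grow both at one temperature chosen for the parent's specific activity, and purify them identically. Only a gap exceeding the variation among independent preparations will count. Support for this worry is slim and comes from another enzyme, so I will also test the parent made both ways.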